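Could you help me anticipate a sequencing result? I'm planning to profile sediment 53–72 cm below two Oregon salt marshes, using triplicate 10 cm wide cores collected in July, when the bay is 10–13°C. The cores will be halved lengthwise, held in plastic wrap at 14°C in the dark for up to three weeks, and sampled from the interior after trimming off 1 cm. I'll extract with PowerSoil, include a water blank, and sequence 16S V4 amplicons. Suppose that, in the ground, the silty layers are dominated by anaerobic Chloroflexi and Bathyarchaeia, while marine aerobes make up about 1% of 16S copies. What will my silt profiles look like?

The step I'd examine hardest is storing split cores in plastic wrap, which keeps water in but lets oxygen through. Aerobes and sulfur oxidizers can multiply within days at 14°C, and starting from 1%, they would need about seven doublings to rival everything else. What matters is whether oxygen reaches the material you extract.

Without consumption, it could diffuse several centimetres in three weeks. However, waterlogged marsh silt contains organic matter, reduced iron and sulfides that consume it, so I'd roughly estimate a front a few millimetres deep. Your 1 cm trim should remove that, provided it includes the split face and you use a clean blade for the interior. Cracks, root channels and drained sandy seams are the exceptions, because they admit air directly.

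The anoxic interior could also drift through growth or death. But 14°C is close to the likely ground temperature, splitting adds little food, and these buried populations turn over slowly. DNA from recently dead cells also tends to persist. Some sulfate reducers or fermenters may increase, but displacing the dominant groups would take substantial growth with little to fuel it.

I'd expect your silt profiles to remain dominated by Chloroflexi and Bathyarchaeia, with marine aerobes around 1% to a few percent, although extraction and primer bias will affect the exact proportions. Keep the cores wet, and sample away from cracks, sand contacts and orange staining. Freezing a few interior plugs on splitting day would let you check any finer differences you hope to interpret.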